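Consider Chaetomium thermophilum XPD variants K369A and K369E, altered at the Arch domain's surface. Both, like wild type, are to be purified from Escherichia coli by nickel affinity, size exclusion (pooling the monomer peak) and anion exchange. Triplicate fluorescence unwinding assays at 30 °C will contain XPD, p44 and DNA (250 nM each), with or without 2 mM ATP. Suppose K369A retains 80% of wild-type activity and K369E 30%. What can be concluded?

The first thing I would ask is whether the substitutions simply damage the protein. To explain the K369E result, roughly 70% of that preparation would have to be inactive, or most molecules substantially distorted. That is unlikely here. Surface lysines usually tolerate substitution, 30 °C is mild for a thermophile's protein, and pooling the monomer peak before anion exchange removes aggregates and much misfolded material. Wild-type-like elution and iron-sulfur absorbance would add reassurance, although a small local rearrangement remains possible.

The pattern also makes chemical sense. Removing the positive charge costs little, whereas reversing it costs much more, as expected if this surface lies near something negatively charged, such as the DNA backbone.

Taking these as initial rates corrected for the no-ATP signal, you can conclude that the Arch surface around K369 contributes to efficient p44-stimulated unwinding, probably electrostatically. The lysine itself is not essential, since alanine retains most activity, and that 20% drop deserves less weight than the roughly threefold loss with glutamate. The assay does not identify the affected step, so DNA binding, ATPase and p44 binding measurements would be needed to assign a mechanism.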